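In cultured human bronchial epithelium, the bicarbonate transport inhibitor S0859 causes a small, transient rise in short-circuit current, a measure of net ion transport, before a modest decline. Fitting a decay from the moment of addition therefore mixes opposing responses and can distort the time constant.

The rise survives blockade of the CFTR anion channel. Calcium-activated chloride channels may carry it, since their blocker CaCCinh-A01 inhibits it in these cultures, but S0859 could instead act through other transporters.

A transient also occurs in excised mouse trachea, even with 30 µM CaCCinh-A01. Check for it in other donors, culture conditions or epithelia. Plot secretion as positive, because some setups record it and the transient as negative.

Give matched cultures amiloride to block sodium absorption, 10 µM CFTRinh-172 to block CFTR, 100 µM of the stimulant CPT-cAMP, and bumetanide to block chloride uptake. Then add S0859 or its solvent alone. In test cultures, withhold CFTRinh-172 until the end, and let the current stabilize before adding S0859.

1. If the blocked S0859 and solvent traces match, and test traces show no early rise, fit normally after mixing.

2. If a transient appears, time it and first try fitting only after it ends. If the blocked trace returns to baseline, as it can in human bronchial cultures, you can instead try subtracting that response. Subtraction is approximate because CFTR block may change the transient's size.

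3. If the blocked trace settles below baseline, do not subtract it, because that removes real inhibition. Exclude the early window or report plateau inhibition. S0859 still inhibits current in CFTR-knockout pig bronchial cultures, and in mouse trachea treated with CaCCinh-A01.

If you need the early decline, check whether CaCCinh-A01 removes the transient and spares cAMP-stimulated current, since it can also inhibit CFTR. No dose is established, so try pretreating with the lowest that passes both checks. If none does, omit it.

Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final plateau, A is the decaying amplitude and τ is the apparent time constant, which includes drug access. Express plateau inhibition as a share of total CFTR current, meaning the stimulated current before bumetanide minus that remaining after CFTRinh-172. In case 3, use the absolute drop, since it includes CFTR-independent current.

The usual analysis remains right for stable plateaus after the transient. Bumetanide causes no transient in CFTR-blocked human bronchial cultures, but check other inhibitors.

These adjustments are not validated for kinetics, so refit with a later start. If τ stays stable, report it. If it shifts, or the transient covers most of the decline, report only plateau inhibition.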